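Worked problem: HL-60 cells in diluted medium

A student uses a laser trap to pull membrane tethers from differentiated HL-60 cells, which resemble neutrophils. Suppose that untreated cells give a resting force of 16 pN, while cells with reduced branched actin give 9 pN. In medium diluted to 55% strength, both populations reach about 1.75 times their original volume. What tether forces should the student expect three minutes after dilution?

Most people first reason that an inflated cell must be tighter, and they mark both forces up, especially the lower one. The better starting predictions are about 16 pN and 9 pN. These cells store membrane in folds, which are thought to open at almost constant tension.

To see whether the store is sufficient, calculate A/A₀ = (V/V₀)^(2/3). Here the cells need about 45% extra area, well within a neutrophil's reserve of roughly 100%. Low resting tension does not alter this reasoning.

The outcome is not uniform across laboratories, and harsher shocks or smaller reserves can produce a rise, so verify the prediction. Measure individual cells before and after dilution, include an isotonic mock exchange, and gather enough pairs to rule out the smallest change you care about. Confirm that the assay detects Arp2/3 inhibition in untreated cells. At constant bending rigidity, the apparent tension ratio is (F_after/F_before)².

If swelling corrects a signaling defect while force stays flat, investigate curvature, shape and osmotic effects. Neither enlargement nor rescue demonstrates that tension rose.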